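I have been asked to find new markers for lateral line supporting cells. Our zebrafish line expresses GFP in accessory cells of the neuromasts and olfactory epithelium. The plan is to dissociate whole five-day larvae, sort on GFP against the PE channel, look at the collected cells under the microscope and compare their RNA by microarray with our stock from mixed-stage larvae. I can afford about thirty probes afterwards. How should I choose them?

My instinct is to take the top thirty genes, but that could buy me a set of pancreas probes. With these cells and this reference, pancreatic enzymes can head the ranking despite the PE gate and a reassuring look down the microscope. Real markers can sit around positions 100 to 150, with established ones further down. I need a check before the arrays and a deeper search afterwards.

First I will put transgenic larvae and their GFP-negative siblings through an identical gate, keeping whatever each yields. I will measure elastase 2 and a known accessory-cell marker by qPCR in both collections, in whole five-day larvae and in the mixed-stage stock.

If elastase looks enriched against the stock alone, the five-day RNA becomes my reference. If it is enriched against both, the siblings decide what I try next. Events in their gate call for a narrower gate, while an empty gate calls for removing the viscera before dissociation. I will count either change as a success only if elastase drops and my known marker holds.

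When the ranking arrives, I will write the tissue of expression beside each leading gene and set aside any cluster belonging to an unrelated organ. Then I will locate the known, tissue-restricted markers, whose positions give me a provisional idea of how far to read. I must also remember that a whole-larva reference masks genes my cells share with other tissues, so a modest ratio does not show that a gene is absent from them.

More qPCR on sorted RNA would not tell me which cells supplied a candidate transcript. Whole-mount in situ hybridization will show me where it lies.

If elastase is not enriched and no foreign organ dominates, I can work from the top. Otherwise I will spread my thirty probes across at least the first 150 genes and accept only those that stain the supporting cells.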